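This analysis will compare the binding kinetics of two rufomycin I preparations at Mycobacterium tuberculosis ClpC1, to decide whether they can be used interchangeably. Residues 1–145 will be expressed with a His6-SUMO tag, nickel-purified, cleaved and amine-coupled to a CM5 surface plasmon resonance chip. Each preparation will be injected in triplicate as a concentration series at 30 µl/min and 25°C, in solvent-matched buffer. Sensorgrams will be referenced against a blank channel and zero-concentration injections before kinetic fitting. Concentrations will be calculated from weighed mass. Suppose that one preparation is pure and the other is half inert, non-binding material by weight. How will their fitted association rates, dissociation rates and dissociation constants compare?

The half-inert preparation will show about half the fitted association rate constant, the same dissociation rate constant and about twice the dissociation constant of the pure preparation.

Its true rufomycin concentration is half the weighed value. The observed rate during injection is kon × C + koff, so entering a concentration that is twice too high makes the fit halve kon. Dissociation during the wash does not depend on the injected concentration, leaving koff unchanged. KD, which is koff/kon, therefore doubles. Fitted maximum response should match, provided the series approaches saturation.

The isolated domain could bind somewhat differently from intact ClpC1, but both preparations present the same molecule to the same surface. Any such difference would shift both sets of constants equally and leave these ratios intact.

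This pattern will be read as a twofold difference in active content, with the same underlying binding kinetics. The preparations will not be interchangeable by weight, but their curves should superimpose once concentrations are corrected for rufomycin content, measured by quantitative NMR or calibrated HPLC.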